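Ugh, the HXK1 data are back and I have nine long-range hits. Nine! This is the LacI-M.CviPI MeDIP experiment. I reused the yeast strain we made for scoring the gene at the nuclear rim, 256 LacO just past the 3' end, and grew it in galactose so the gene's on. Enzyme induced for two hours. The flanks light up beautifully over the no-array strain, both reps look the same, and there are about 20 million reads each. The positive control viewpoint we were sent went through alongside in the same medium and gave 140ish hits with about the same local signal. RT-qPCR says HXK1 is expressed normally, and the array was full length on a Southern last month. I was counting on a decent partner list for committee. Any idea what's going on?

My first suspect is the array's position. Active HXK1 binds nuclear pores, and an array within about 3 kb of the attachment site can mark its flanks well but reach few distant partners, probably because it can't move much.

Rebuild with the array roughly 7 to 9 kb from the nearest Mlp1 peak in galactose, on HXK1's centromere side, checking for peaks in both directions. That spacing is a starting point and may need adjusting. Meanwhile, look for a GFP dot today and check the genotype, since leftover LacI-GFP would compete with LacI-M.CviPI.

- If LacI-GFP is there, remove it or cross it out, recheck the array, and repeat. IPTG won't help because it releases both proteins.
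- Check that HXK1 still reaches the pores, since normal expression doesn't prove that. Compare Mlp1 ChIP-qPCR with the untagged parent in galactose. If binding is lost, also drop any tagged nucleoporin used as a rim marker.
- If tethering is intact and moving the array doesn't help, nine may be about right. HXK1 sits near the right telomere of chromosome VI, which could limit its partners. Hits mostly near other chromosome ends would support that.

Before resequencing, compare old and rebuilt strains by MeDIP-qPCR at a few hits and near misses. Include the flanks at 30 minutes, when saturation is less likely to hide a difference in enzyme recruitment.

For committee, show the nine as provisional closest partners beside the positive control, giving each array's distance from its nearest Mlp1 peak. Check whether Mlp1-bound genes are enriched just below your cutoff, which would suggest real contacts weakly marked.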